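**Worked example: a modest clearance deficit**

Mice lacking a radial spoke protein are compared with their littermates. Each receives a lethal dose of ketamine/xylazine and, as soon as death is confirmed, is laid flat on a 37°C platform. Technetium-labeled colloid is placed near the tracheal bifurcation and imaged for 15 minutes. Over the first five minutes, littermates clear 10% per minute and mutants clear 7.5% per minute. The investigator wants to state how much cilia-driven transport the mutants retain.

A small deficit deserves suspicion when it comes from breathing animals, because expiratory airflow can move tracer at a nearly normal rate over motionless cilia. The extent of that masking differs among laboratories, and anyone imaging live mice should check it against freshly euthanized ones. Here, however, the mice were dead before the tracer went in. No air was moving, so the ordinary ratio answers the question:

Retained transport = 100 × mutant slope/control slope = 100 × 7.5/10 = 75%.

Fit one slope per mouse, confirm that the control curves are approximately straight over the chosen window, and give a confidence interval for the ratio of group means. The littermates' rate is typical of healthy large airways, which argues against cooling or cannula injury. No airflow correction or further cohort is required.

The mutants therefore retain about three-quarters of normal cilia-driven transport at this site. That figure describes tracer movement and need not equal the fraction of cilia that beat normally.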